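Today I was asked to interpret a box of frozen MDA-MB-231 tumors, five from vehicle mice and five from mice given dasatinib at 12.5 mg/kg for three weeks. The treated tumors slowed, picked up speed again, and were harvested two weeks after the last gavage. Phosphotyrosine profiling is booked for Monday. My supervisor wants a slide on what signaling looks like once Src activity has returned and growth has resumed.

A quick slide labeled "Src recovered" could have the biology backward. Weeks of dasatinib can leave phosphorylation depressed for one to three weeks, even in growing tumors, so I should expect lower signals. I will correct loading from the immunoprecipitation supernatant, compute log2(treated / mean vehicle) per site, and see whether Src family kinases, their substrates, DDR1 and ephrin receptors are down together. If so, the slide should say that growth resumed despite suppression. The duration is poorly characterized, so our measurements must decide the label.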